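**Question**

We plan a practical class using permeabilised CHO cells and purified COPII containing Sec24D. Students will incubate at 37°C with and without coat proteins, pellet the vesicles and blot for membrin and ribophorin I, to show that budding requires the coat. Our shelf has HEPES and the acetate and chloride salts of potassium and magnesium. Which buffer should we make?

**Best answer**

Whichever salt you choose will be in huge excess, so its weak interactions could count. Acetate binds the Sec24 B-site arginines and probably competes with export signals and 4-phenylbutyrate, which is why people probing that site use chloride.

For that to mislead you, your conclusion would have to depend on how well the site captures its ligands. Your class asks only whether vesicles form, and acetate buffers support routine budding.

Make ordinary KHM, with 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Use it for washes and reactions, supply GTP and an ATP-regenerating system, and look for coat-dependent release of membrin with little ribophorin I.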